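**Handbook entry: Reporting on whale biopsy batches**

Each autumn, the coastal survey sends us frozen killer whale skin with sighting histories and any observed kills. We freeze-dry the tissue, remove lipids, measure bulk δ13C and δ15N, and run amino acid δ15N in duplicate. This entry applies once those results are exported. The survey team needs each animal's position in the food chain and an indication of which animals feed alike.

Most analysts reach first for glutamic acid minus phenylalanine. Its standard calibration overstates enrichment per step in these predators and makes them look like plant-eaters. Follow this procedure instead.

1. **Screen the peaks.** Set a minimum size where duplicates start to separate, because weak signals give unstable ratios.

2. **Validate before reporting anything.** Apply step 3 to animals of documented diet from the same species and tissue. Their target is the diet-weighted average prey trophic position plus one. Stop reporting TP if they are far off. This step matters most: the equation suits Norwegian killer whale skin, but other laboratories' findings vary and species rankings can be wrong. Repeat it for every new population.

3. **Calculate TP = 1 + (Pro − Phe − 3.1)/4.5.** Proline may do better because it is plentiful in skin and less affected by diet quality.

4. **Attach the uncertainty.** Enter the analytical standard deviations, sPro and sPhe, into SD = √[sPro² + sPhe² + 1.7² + (2.2 × (TP − 1))²]/4.5. The constants are imprecise, so a TP of 4 carries about 1.5 levels. Restrict comparisons to a single population and tissue, where that error is largely shared.

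5. **Keep one divisor for the batch.** Choosing it by suspected diet builds in the answer. Repeat with 5.5 only to show sensitivity, as that figure was tuned to fish-eaters afterward.

6. **Investigate elevated phenylalanine.** Eating mammals may raise it without any change of habitat. Regress its sum with lysine against bulk δ13C and δ15N. Strong fits suggest differing baselines, and weak fits among co-occurring whales suggest trophic enrichment.

7. **Group animals by their profiles.** TP can miss infrequent mammal meals, and threonine is an unreliable backup in skin. Apply Euclidean distance and complete linkage to untransformed Ala, Asp, Glu, Gly, Leu, Lys, Phe, Pro and Ser. Label clusters from known feeders, and warn the survey team that assignments are imperfect and cover only the last few months.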